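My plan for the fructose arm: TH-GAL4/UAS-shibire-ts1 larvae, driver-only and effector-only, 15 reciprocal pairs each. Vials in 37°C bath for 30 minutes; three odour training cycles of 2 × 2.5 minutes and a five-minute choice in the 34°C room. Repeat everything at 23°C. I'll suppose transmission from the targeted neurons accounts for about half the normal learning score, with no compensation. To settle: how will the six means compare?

The obvious expectation is five similar means and one low one, with TH-GAL4/UAS-shibire-ts1 larvae in the heat scoring about half as much as their controls. Could enough transmission survive to hide that drop? The neurons would have to stay too cool or keep a supply of vesicles. But shibire-ts1 blocks recycling from roughly 30°C, larvae warm quickly, and 30 minutes at 37°C gives active terminals ample time to run down. The 34°C room then prevents recovery throughout the 20 minutes of training and testing. So the expectation holds. All three genotypes should match at 23°C, and the heated experimental group should reach about half the two heated controls, even if warmth shifts their shared baseline.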